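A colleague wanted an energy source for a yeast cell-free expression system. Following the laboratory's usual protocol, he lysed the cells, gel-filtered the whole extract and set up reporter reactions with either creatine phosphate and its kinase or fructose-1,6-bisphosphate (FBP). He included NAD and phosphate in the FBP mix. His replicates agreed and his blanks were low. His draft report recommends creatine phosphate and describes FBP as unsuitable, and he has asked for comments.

The measurements look careful, but the conclusion holds only for filtered extract. Creatine phosphate comes with the enzyme that uses it. FBP needs the extract's entire downstream glycolytic pathway, which probably loses essential small molecules on the column. Including NAD and phosphate does not answer this objection, since the missing components are unidentified and those additions do not appear to replace them.

The essential revision is a new extract, clarified by centrifugation alone. He should desalt part of it and run each source in each part, beginning at 20 mM and 35% lysate, with a single reporter and no-template blanks. NAD should stay out of the crude reactions unless it proves useful, as it can lower yield.

In Pichia, omitting filtration can move FBP from last place to roughly twice the creatine phosphate yield. That advantage is not widely established, so he should confirm it in separate preparations after tuning magnesium, buffer, nucleotides and potassium for each source. If his application demands desalted extract, his present recommendation can stand.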